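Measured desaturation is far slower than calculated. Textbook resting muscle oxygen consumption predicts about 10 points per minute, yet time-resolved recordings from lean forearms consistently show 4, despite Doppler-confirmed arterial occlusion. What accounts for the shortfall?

Your measurement is probably fine. About 4 points per minute is normal for resting forearm on time-resolved NIRS with a homogeneous fit, and your setup largely excludes arterial leakage and pathlength error. Reported saturation depends on the tissue sampled and the algorithm, so it need not match a calculation for pure muscle. Some continuous-wave oximeters do give about 10, but that doesn't establish which is more accurate. How much each factor below contributes is uncertain, so I would check them in order.

1. The calculation may omit myoglobin. NIRS cannot separate it from haemoglobin, so a prediction based on blood volume alone drains too small a store. Recalculate with your measured total haemoglobin, which already includes it. The fall in points per minute is 100 times consumption, in micromolar oxygen per minute, divided by four times total haemoglobin, in micromolar.

2. The textbook consumption may be too high. Resting forearm values by NIRS are commonly around 0.05 to 0.1 mL per 100 g per minute, or roughly 23 to 47 micromolar per minute, and themselves depend on the instrument. With total haemoglobin at 120 micromolar, that gives about 5 to 10 points per minute, nearly your whole discrepancy. Cool muscle consumes less, so keep the arm warm.

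3. Superficial tissue may dilute the signal. Even in lean arms, a homogeneous fit includes slowly desaturating skin and fat. Measure their thickness by ultrasound and refit with a two-layer model, or weight the later photons more heavily. A steeper slope supports this explanation.

4. The fitting window may be too long. The fall often flattens late in occlusion, so fit the linear portion, roughly 30 to 150 seconds after rapid inflation, or the first minute if your reference values use that.

The quickest test is to work backwards from your existing traces. At 120 micromolar, 4 points per minute corresponds to about 19 micromolar oxygen per minute, or 0.04 mL per 100 g per minute, which is reasonable for mixed muscle, fat and skin. If your own figure is similar or higher, report the measured slope with the instrument, spacing, muscle and fat thickness, and base future predictions on it. Only if it stays well below values from comparable time-resolved setups after refitting would I check the instrument response function, the assumed water content and the probe's position over the muscle belly.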